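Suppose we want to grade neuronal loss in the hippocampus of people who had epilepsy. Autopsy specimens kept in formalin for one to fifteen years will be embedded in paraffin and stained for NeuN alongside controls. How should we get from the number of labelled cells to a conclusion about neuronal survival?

A hasty count would score unstained neurons as dead. Labelled cells equal neurons present multiplied by the fraction detected, so comparisons need that fraction high and similar.

Keeping it high depends on the antibody: in prefrontal cryosections, ab177487 works after one year's fixation but fails from five, whereas ab104224 works after twenty. Keeping it similar requires matched fixation, since both fade.

Laboratories' findings differ, and paraffin-embedded hippocampus may behave otherwise. Test ab104224 (1:5,000, citrate retrieval) on your longest-fixed and briefly fixed specimens. Once an antibody stains both well, count duration-matched groups.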